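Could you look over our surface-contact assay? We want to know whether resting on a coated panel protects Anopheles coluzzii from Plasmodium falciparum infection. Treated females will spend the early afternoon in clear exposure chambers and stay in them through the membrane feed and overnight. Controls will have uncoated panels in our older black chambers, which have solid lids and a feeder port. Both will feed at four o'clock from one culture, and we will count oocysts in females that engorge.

Change the chamber allocation first. When A. coluzzii are enclosed in darkness before, during and after a P. falciparum membrane feed, more become infected and they carry more oocysts than under standard lighting. The difference appears at the same feeding hour and without a detectable difference in meal size, so selecting engorged females may not protect you. With black chambers for controls alone, the comparison is confounded and an inert coating could look protective.

Put coated and uncoated panels in chambers of one type, and keep that type for the whole experiment. If you are short of chambers, run smaller batches with both groups in each.

Match the lighting and lids during panel contact, during the meal and afterwards. It is unknown which stage matters, so uncovering everyone just for the feed is not enough. Move both groups into ordinary cups at the same time, and place both on every shelf you use.

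Clear chambers under normal lights are fine provided the controls are infected well enough to show a reduction. Start with those for both groups.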